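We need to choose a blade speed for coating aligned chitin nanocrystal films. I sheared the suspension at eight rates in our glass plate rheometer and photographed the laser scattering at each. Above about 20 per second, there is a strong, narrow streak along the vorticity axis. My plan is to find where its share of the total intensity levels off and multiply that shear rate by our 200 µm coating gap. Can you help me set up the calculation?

First establish that the streak belongs to the suspension. The plates or optics can produce one along that axis, even with crossed polarizers, and your blade speed would then rest on an instrument feature.

Photograph the empty fixture with the same beam position, polarizers, exposure and gain at several rotations of the lower plate, and ideally the upper one. The rotations are essential because one patch of glass may be clear while the next produces a streak.

If streaks turn up, clean and rerun the series. Mask any that remain, using widths taken from the blanks and held constant across all eight rates. Treat those pixels as missing instead of subtracting one blank. If the mask covers your streak, these images cannot supply your plateau, and you should use birefringence instead.

If every blank is clear and the streak returns reproducibly with shear after cleaning and reloading, calculate its intensity share within a fixed ring outside the beam stop. The plateau rate times 0.2 mm gives a starting speed in mm/s. Confirm nanocrystal alignment separately in the films.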